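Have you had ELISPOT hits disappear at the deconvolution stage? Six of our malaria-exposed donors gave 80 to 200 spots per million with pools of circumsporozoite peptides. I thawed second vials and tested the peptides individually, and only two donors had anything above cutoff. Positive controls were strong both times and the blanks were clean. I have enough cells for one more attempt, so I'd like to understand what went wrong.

It's a familiar problem, and my best bet is that several weak responses added up in the pools. Split four ways, 120 spots per million could all miss your cutoff.

1. Sum each donor's background-subtracted single-peptide counts. If they approach the pool result, use more cells and replicates.
2. The second vials may have responded less well, which strong mitogen controls can hide. Compare recovery and viability, and match the resting time.
3. Individual stocks may be underdosed or poorly dissolved, so check both.
4. The original hits may reflect pool contamination, which a rebuilt pool would help reveal.

For the last attempt, run the original pool, a rebuilt pool and your likeliest peptides together, in triplicate at 300,000 to 400,000 cells per well, with matched DMSO controls. If cells are tight, use small subpools and settle for mapping regions.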